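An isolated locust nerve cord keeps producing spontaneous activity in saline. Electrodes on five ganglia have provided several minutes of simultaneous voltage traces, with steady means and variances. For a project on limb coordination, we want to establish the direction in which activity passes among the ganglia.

Synapses have thresholds and saturate, so take a simple nonlinear link, y(t) = x(t−1)² + noise. For zero-mean Gaussian x, the input and its square are uncorrelated. Linear regression gains nothing from x, but any other ganglion carrying that square may serve as a stand-in.

This plausibly explains why partial directed coherence (PDC), built on linear autoregression, can fill a whole network with false connections. Phase randomisation erases stand-in relationships too, leaving those connections looking significant.

Mutual information, I, does detect squaring. For each ganglion, accumulate the lagged variables adding most conditional information about its future, stopping at insignificant gains. A driver's share is I(future; its chosen lags | remaining chosen lags)/I(future; all chosen lags). This is partial mutual information on mixed embedding (PMIME), and positive shares mark links.

Calculate both networks. A much denser, conflicting PDC network is suspect throughout. Favour PMIME unless coupling is frequency-specific, where it can fail. Nonlinear, frequency-specific coupling remains unresolved.

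Support is limited and inconsistent, so try both on simulated cords with known wiring and matching duration and spectra.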